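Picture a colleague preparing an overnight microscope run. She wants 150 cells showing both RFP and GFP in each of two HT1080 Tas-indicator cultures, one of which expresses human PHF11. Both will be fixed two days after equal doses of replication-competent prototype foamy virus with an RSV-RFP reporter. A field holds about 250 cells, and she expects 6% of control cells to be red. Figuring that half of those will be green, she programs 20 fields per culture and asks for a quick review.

Multiplying cells per field by the infection rate and a generous overlap is the standard shortcut, but one half is about five times too high for this reporter. Around 10% of its red cells are green after two days. Her 20 control fields would hold about 30 suitable cells, and the PHF11 fields perhaps one.

She should first measure the overlap in spare wells. That means infecting sparsely with her virus and, in parallel, with a Tas-2A-linked RFP virus, blocking spread with 10 μM raltegravir at 24 hours, and imaging on days two and four. The linked virus labels only cells producing Tas, so its red cells should be mostly green. If her virus alone gives little overlap, she plans from that figure. If both do, she tests the indicator with Tas from another source. If neither does, she can cut the fields. If overlap grows with time, she builds that delay into her schedule.

She should then calculate fields as k/(c × f × p), for k wanted cells, c cells per field, red fraction f and green share p. Without pilot figures, p = 0.1 gives 150/(250 × 0.06 × 0.1) = 100 control fields. The relative error on p, sqrt((1 − p)/k), will be about 8%.

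The PHF11 culture needs a separate calculation. With this virus, PHF11 cuts the share roughly tenfold and the red titer roughly threefold, giving 150/(250 × 0.02 × 0.01) = 3,000 fields.

Last, she should choose fields without regard to color and count all cells, red cells and double positives. This lets her report RFP titer together with green share, where red counts alone would miss most of the inhibition.

She should plate enough area for 100 control fields and 3,000 PHF11 fields, and set the final scan from her spare-well counts.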